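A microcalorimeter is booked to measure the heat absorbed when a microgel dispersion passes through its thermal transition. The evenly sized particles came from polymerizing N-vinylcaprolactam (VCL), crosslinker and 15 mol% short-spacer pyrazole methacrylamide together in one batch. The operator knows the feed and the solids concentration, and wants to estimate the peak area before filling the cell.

Transition heat comes from incorporated VCL, which feed ratios cannot establish: fast comonomers with hydrophobic groups near the backbone can exclude it.

NMR integrals count protons, so comonomer moles, n, equal internal-standard moles multiplied by the pyrazole-to-standard ratio of per-proton integrals. For comonomer molar mass M, m grams of dialyzed, dried particles therefore contain v = (m − nM)/139.2 moles of VCL, neglecting crosslinker.

Measure v first. Here it may approach zero, leaving no peak despite uniform particles. Later comonomer addition reduces the enrichment, while long-spacer pyrazole methacrylates avoid it.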